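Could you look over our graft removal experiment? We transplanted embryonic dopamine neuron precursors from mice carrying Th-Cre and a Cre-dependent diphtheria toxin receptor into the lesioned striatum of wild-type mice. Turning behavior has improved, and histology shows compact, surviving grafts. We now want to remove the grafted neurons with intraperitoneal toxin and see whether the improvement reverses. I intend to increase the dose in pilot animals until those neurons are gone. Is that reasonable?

Yes, go ahead. Escalation becomes misleading when driver genes also put the receptor on peripheral cells, which can die at lower doses than a brain target. Such animals need a body-wide expression screen and early, low-dose harvests. Your hosts are wild type, so only donor cells carry the sensitive receptor, regardless of where the hosts express Th.

Choose the lowest tolerated dose that clears the grafted dopamine neurons histologically. Include vehicle controls and toxin-treated mice with receptor-negative grafts, monitor weight, and then repeat the turning test.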